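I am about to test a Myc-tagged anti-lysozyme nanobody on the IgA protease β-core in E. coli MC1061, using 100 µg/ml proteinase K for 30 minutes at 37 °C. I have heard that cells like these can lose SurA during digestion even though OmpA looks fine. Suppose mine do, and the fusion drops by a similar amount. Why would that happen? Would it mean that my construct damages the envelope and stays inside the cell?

The effect is real, but its cause is unsettled. In this strain and under your conditions, cells making nanobody fusions lose nearly half of their SurA with little change in OmpA. The fusions may destabilize the envelope and admit the protease, or handling or digestion may make the cells leaky. The reason OmpA escapes is also unresolved.

You could not conclude that your fusion stays inside. A nanobody on the IgA protease β-core falls about as much as SurA and gives no surface staining, but that does not locate the digested molecules, and a hidden tag can also fail to stain. Nor does SurA loss mean failed display. A nanobody on the Hbp β-domain comes with the same SurA loss, yet is almost completely digested and stains on the surface.

You can judge your construct without settling the mechanism:

1. Split the induced culture in two. Give one half proteinase K and the other buffer, and incubate them together.
2. Add PMSF to both, and blot equal cell equivalents for Myc, OmpA and SurA.
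3. Work out each protein's percentage loss as 100 × (1 − digested/mock). The deciding comparison is whether the fusion loses clearly more than SurA in those same cells.
4. Perform anti-Myc immunofluorescence on unpermeabilized cells.
5. If SurA falls substantially, repeat with uninduced cells alongside before blaming the construct. Similar loss there would point toward the procedure or something else independent of induction.
6. To reduce the background, try less inducer or a milder digest first. Neither is a proven cure, so keep measuring SurA.

Claim display if the fusion clearly outstrips SurA and the cells stain. If the two fall together, as you suppose, write that display was not demonstrated.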